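This entry covers choosing mutations to test whether polo-box docking recruits a polo-like kinase to a site in cells. The usual choice, mutating the two phosphate-contacting "pincer" residues, understates how much budding yeast Cdc5 relies on docking to reach chromosomal cohesin. Expect the pincer mutant (H641A/K643M) to keep roughly 50–70% of its ChIP signal, even though recruitment depends almost entirely on the polo-box binding phosphorylatable residues in the cohesin subunit Scc1.

The remaining signal probably reflects continued binding by the rest of the peptide-binding cleft, including Trp517. It is also possible that cleft mutations have stronger effects by misfolding or destabilizing the protein.

To remove nearly all Cdc5 from cohesin sites, use W517F/V518A/L530A or W517F/H641A/K643M, and treat the pincer allele as a partial loss of function. Check by Western blot that soluble mutant and wild-type protein levels match, although equal levels do not establish correct folding.

W517F/V518A/L530A cannot support growth. One way to assay it is to express the tagged mutant from its native promoter in cells whose endogenous CDC5 is under galactose control. Arrest cells in G1 with 2 µM α-factor for 3 hours, then repress the wild-type copy for 30 minutes in glucose medium (YPD) with α-factor. Release into YPD with 80 µg/ml benomyl for 2–3 hours to arrest in G2/M. Measure several cohesin sites on chromosome arms against wild-type and untagged controls.

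Confirm the result from the partner's side, which leaves the kinase intact. Replace candidate serines and threonines with alanine in groups, going beyond Cdk consensus sites, and verify that the partner still binds chromosomes. In Scc1, mutating the Cdk sites leaves recruitment intact, whereas S183A/S194A/S195A/S219A/S220A displaces Cdc5.

These effects hold at cohesin sites in G2/M-arrested budding yeast. W517F/V518A/L530A does not clear Cdc5 from every location, as subtelomeric signal persists. For other partners, cell-cycle stages or species, include one of these triple mutants, or its equivalent, if it is cheap to add. Before committing to a costly experiment, compare both allele types by ChIP-qPCR at a few target sites in three independent cultures. The pincer allele is enough wherever it reduces signal to background at normal protein levels.

By default, use W517F/V518A/L530A for Cdc5 at cohesin and confirm with a partner mutant, rather than reading residual pincer-mutant signal as a second recruitment pathway.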